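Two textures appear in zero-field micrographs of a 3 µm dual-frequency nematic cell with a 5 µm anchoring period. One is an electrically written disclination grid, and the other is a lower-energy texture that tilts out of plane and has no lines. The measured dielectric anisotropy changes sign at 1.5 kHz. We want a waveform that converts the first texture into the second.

Because both textures persist unpowered, a barrier separates them. The field contributes an orientational energy density of −½ε₀Δε(n·E)², so low frequency, where Δε is positive, raises the director n. That need not destroy the grid, which can therefore partly reappear.

Near crossover this term vanishes, yet strong fluctuations disrupt the lines. Their cause remains unsettled, so confirm the breakup visually.

Disruption must therefore precede alignment. Sweep from 4.5 kHz to 700 Hz at about 8 Vrms over tens of seconds, hold until mostly vertical and line-free, then switch off and inspect after relaxation.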